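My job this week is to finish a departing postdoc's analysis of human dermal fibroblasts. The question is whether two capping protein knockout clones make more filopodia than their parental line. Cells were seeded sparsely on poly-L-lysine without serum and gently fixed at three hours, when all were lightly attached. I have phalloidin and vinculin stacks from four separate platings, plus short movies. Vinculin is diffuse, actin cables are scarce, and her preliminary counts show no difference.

Before trusting a flat result, I should ask whether anything kept filopodia from appearing. That can happen when knockout fibroblasts spread hard on fibronectin and fill with stress fibers and enlarged focal adhesions. The remedy then is to look on a surface they grip weakly.

These cells are already on such a surface. They spent three hours on poly-L-lysine with no serum to supply matrix, and the staining agrees that they never developed strong adhesions. I have no reason to order another round of coatings, so I'll finish the standard analysis.

1. I'll code the filenames so that I score without knowing genotype, and include every intact, isolated cell.
2. I'll check the phalloidin channel for saturation, since knockouts can hold several times the normal amount of filamentous actin.
3. I'll project each full stack, so that filopodia lifted off the coverslip are included.
4. I'll go through the movies to see whether the thin structures extend outward or are left behind by a retreating edge. Lightly attached cells can have retraction fibers, and I don't want to call those filopodia.
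5. I'll count filopodia on each cell and measure each one from the cell margin to its tip.
6. I'll average by line within each plating and subtract the parental mean from each clone's mean. That gives four differences per clone, from which I'll calculate a mean and confidence interval.

If both clones stay near zero with tight intervals, I'll accept her reading and write that the knockout produced no detectable increase in these fibroblasts on poly-L-lysine at three hours. If the intervals are wide, I'll say that the estimate is imprecise. If the clones disagree, I'll show both and hold off attributing either result to capping protein.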